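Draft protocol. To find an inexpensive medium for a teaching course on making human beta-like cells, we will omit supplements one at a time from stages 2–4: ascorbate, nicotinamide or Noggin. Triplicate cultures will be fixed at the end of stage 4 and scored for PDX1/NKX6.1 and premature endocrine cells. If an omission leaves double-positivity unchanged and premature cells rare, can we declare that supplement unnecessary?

Comments. The experiment stops before the cells are asked to do their job. Defects that matter only under a later demand are invisible at such an endpoint. Broken Arabidopsis chromosomes, for instance, can appear intact through the first meiotic division and fragment in the second, probably once their sisters stop holding them together.

Here the later demand is endocrine induction. You could conclude only that the supplement is unnecessary for marker expression, and might hand the class cultures that make almost no C-peptide.

The Noggin omission is the known risk. Without BMP inhibition, an intestinal program can hide within PDX1+/NKX6.1+ cells, although it hasn't been shown to cause their poor output. Please revise as follows.

1. Add CDX2 to the stain, with definitive endoderm as a negative control.
2. Report CDX2+ cells as a fraction of double-positive cells, and take no comfort from rare premature endocrine cells.
3. Keep live sister wells, even where CDX2 is low. Stage 2 LDN193189 lowers it too, without sustained Noggin's benefit.
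4. Induce these alongside the complete medium, and drop a supplement only if C-peptide+/NKX6.1+ yield holds up.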